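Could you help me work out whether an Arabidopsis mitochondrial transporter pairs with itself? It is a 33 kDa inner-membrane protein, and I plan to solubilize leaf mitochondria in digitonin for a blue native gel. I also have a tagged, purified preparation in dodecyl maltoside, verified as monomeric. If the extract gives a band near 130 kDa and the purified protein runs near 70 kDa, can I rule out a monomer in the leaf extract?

A membrane protein travels through a blue native gel with detergent, lipid and dye attached, so its position reflects the whole particle. On these gels the yeast carrier AAC3 appears up to roughly twice as heavy, depending on detergent and lipid, while staying monomeric. If your transporter does likewise, both of your bands could be monomers.

Give your standard the extract's detergent and lipid, or spike it into the extract and follow its tag. Run that beside the original standard and unspiked extract on one gel. If the standard moves up to 130 kDa, keep the monomer as a candidate.

Even soluble proteins can defeat mass arithmetic. On 10% native gels, the purified human assembly factor SDHAF4 forms its own ladder and puts a roughly 100 kDa complex near 150 kDa, though labs differ on those positions, so rely on standards in your own system.

Finally, coexpress two differently tagged copies of the transporter and test whether they co-immunoprecipitate. Claim self-association only if binding and migration both support it.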